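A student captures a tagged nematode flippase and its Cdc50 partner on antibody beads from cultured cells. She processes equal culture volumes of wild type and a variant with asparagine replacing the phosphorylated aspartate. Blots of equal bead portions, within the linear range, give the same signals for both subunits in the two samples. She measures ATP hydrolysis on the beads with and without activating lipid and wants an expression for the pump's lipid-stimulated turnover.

Let a portion of beads carry an amount C of complex, with lipid-stimulated turnover k. Contaminants attached to the complex contribute a rate aC, and those attached to the beads contribute B. Assuming neither responds to lipid, and including any basal pump activity in a, the rates are:

v(with lipid) = kC + aC + B

v(without lipid) = aC + B

For a mutant recovered at a fraction r of the wild-type yield, C becomes rC. When an aspartate substitution suppresses expression of both subunits, as D560N does in Drs2p–Cdc50p, r is small. Pump and attached contaminant then fade together, and a well-expressed dephosphorylation mutant makes the better control.

In this case, equal cultures put equal amounts of both subunits on the beads, so r is about 1. The samples are directly comparable, and she can use her aspartate mutant as it is. Subtracting the equations gives:

k = [v(with lipid) − v(without lipid)] / C

She should determine C against a protein standard and calculate k for each sample. A positive wild-type value and a mutant value near zero assign the stimulated hydrolysis to the pump.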